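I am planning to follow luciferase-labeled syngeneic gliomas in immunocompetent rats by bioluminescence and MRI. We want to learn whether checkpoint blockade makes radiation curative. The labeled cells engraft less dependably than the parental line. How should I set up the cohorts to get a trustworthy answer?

Suppressing rejection and trusting recovered blood counts can mislead: in some mouse models, briefly blocking immunity at implantation prevents cures by radiation plus anti-CTLA4.

One anti-CD8 dose at inoculation reliably establishes an antigenic mouse pancreatic line, with CD8 cells back around three weeks later. Whether cures suffer then is unresolved, and rat gliomas need their own isotype-controlled pilot with a rat-validated antibody.

If engraftment improves and counts fall and recover before treatment, use depletion alongside identically treated, size-matched undepleted rats. Stain both cohorts' tumor-specific CD8 cells for CD103, and retain any therapy that fails only after depletion.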